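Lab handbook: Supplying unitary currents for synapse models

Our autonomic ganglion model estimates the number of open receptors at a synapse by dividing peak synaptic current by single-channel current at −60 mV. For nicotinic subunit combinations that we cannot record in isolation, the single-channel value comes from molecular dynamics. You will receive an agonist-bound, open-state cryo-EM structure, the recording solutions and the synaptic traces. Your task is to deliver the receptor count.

1. Restrain the backbone at 5 kcal/mol/Å² for 5 ns, taper over 20 ns and equilibrate for 25 ns, so that release is gentle.
2. Run four 1 µs simulations without backbone restraints or voltage, retaining agonist with 0.25 kcal/mol/Å² distance restraints. This step matters most. Open structures can have pinched extracellular side portals, and preserving them can make inward current severalfold too small and your receptor count correspondingly too large.
3. Wait for domain RMSDs, pore hydration and entrance radii to level off, because earlier frames retain the starting bias.
4. Preselect at least two hydrated frames with typical portals, since conductance varies between frames.
5. Hold each backbone to its own frame at 5 kcal/mol/Å² to prevent distortion under voltage. Include a deposited-coordinate control.
6. Simulate 0, ±100 and ±250 mV in 150 ns triplicates, using E = V/box height. Calculate charge transferred per unit time and fit each polarity separately, because pooling hides rectification.
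7. Derive counts from the inward slopes and report their range. Validation is limited, so check the procedure on a recordable subtype.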